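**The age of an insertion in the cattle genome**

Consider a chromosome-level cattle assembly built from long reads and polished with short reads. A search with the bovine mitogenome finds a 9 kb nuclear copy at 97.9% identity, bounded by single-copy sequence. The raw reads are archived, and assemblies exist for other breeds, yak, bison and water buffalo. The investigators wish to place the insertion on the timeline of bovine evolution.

It is tempting to turn 2.1% divergence straight into years. However, sound flanks vouch only for position. Mitochondrial reads far outnumber those from any nuclear locus and can apparently displace its bases during assembly or polishing. Reducing a true divergence of 10% to 2% cuts the apparent age to about a fifth. The evidence for this cause is indirect, and high identity is often real, so the first three steps decide whether there is a sequence fit to date.

1. **Collect orthologues.** Search the other assemblies with the flanks. Accept absence only when they meet without the insertion.

2. **Compare identities.** Align all copies against the same tandemly doubled mitogenome. They should nearly coincide. If other breeds give 91%, the 97.9% is suspect, although every assembly agrees on presence.

3. **Settle doubts.** Where values conflict or no second copy exists, reconstruct the interior from flank-anchored raw long reads or amplicons. If that is impossible, withhold the date, label the identity unverified, and state that the insertion may be far older.

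4. **Set bounds.** An insertion shared with bison should predate that split, whereas a vacant site suggests a later origin. Consult several genomes, as these species have interbred.

5. **Calculate.** Use alignments exceeding 150 bp outside the control region. Below about 10 million years and above 80% identity, age = (1 − f) × T. T is the age of the clade's reconstructed ancestral mitogenome, and f is the proportion of ancestral-to-modern differences at which the insertion shows the modern state. Overwriting distorts this too. For older copies, age = K/(Vmt + Vnuc), with K the Kimura distance to mtDNA and Vnuc about 2.2 × 10⁻⁹ per site per year. Vmt is the mean, across species pairs, of that segment's distance divided by twice their divergence time.

6. **Cross-check.** Test the date against the bounds and a mitochondrial tree, and publish a range, because disagreement is common. A nearly identical copy that is also present in buffalo needs its sequence examined again.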